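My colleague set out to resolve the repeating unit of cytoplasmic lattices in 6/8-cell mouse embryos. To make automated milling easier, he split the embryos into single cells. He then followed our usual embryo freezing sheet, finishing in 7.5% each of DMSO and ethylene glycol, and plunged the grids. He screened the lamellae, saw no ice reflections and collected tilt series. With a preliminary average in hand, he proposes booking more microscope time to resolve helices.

Before collecting more, he should refreeze at 2.33% each of DMSO and ethylene glycol. Our sheet was written for 80 µm embryos, and it gives 35 µm blastomeres about three times what they need. Cryoprotectant makes protein harder to distinguish from solvent, so particles align less accurately. His screening could only have detected too little of it.

There is a floor, since 1.75% of each leaves these cells incompletely vitrified. Freezers differ, so he should bracket 2.33% on ours and adopt the lowest dose that works consistently.

I recommend this sequence, ideally with no more than ten minutes between starting dissociation and plunging.

1. Strip the zona with about 10 seconds in acidic Tyrode's, followed by five KSOM washes.
2. Digest at 37°C for at most 2 minutes in PBS containing 0.5% trypsin and 1 mM EDTA.
3. Give five quick rinses in PBS containing 4% BSA and 0.5 mM EDTA, and separate the cells there with a 50 µm pipette.
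4. Equilibrate in KSOM with both agents at 1.75% each, then 2.33% each, for 3 minutes per bath.
5. Load 2–3 µL onto glow-discharged 200-mesh gold R2/2 grids. Spread the cells out, because close neighbours are hardest to vitrify.
6. Blot for roughly 6 seconds at 25°C and 95% humidity before plunging into ethane.

The resolution gained from lowering the dose alone is unknown, so he should compare old and new tomograms of similar thickness and defocus. For each set, he should also plot 1/d² against ln N, where d is resolution and N is particle number. The slope equals 2/B, so a steeper line means a smaller B-factor and better data. The particle count extrapolated to his target, divided by particles per embryo, gives the embryos required.

Finally, he should verify that reaggregated blastomeres develop into blastocysts and that his map agrees with one from intact embryos.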